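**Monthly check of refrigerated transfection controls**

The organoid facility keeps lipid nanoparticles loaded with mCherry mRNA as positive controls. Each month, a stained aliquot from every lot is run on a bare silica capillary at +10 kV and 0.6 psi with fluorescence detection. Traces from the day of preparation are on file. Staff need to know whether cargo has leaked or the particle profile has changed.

1. Read the cargo label. Free plasmid overlaps stained DNA particles at these settings and requires suppressed electroosmotic flow with reversed polarity. These lots contain mRNA, which resolves, so the routine applies.
2. Keep the bare capillary and positive voltage, because they show particle subpopulations better than reversed polarity does.
3. Run matrix-matched mRNA standards alongside each lot, so that the free peak can be identified and converted to concentration.
4. Compare that concentration and the particle profile with the original records, since ageing may change either one.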